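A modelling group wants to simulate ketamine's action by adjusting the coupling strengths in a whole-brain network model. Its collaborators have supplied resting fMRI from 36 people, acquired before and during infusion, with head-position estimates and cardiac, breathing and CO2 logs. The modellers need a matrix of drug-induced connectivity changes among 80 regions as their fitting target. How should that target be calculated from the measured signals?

A target computed in haste could have the wrong sign, and the fitted couplings would inherit the error.

Write two regional signals as x = s₁ + a and y = s₂ + a. The neural parts have variance S and correlation ρ, and the independent shared artefact has variance A. The covariance is ρS + A and each total variance is S + A, so

r = (ρS + A)/(S + A).

Thus r can rise while ρ falls, provided the drug raises A enough. Recordings and tissue averages remove only the artefact that they track. Spatial independent component analysis (ICA) can identify structured remnants by their maps. This offers a reason why ketamine gives mostly increases after physiological or tissue regression but mostly decreases after ICA.

First, therefore, decompose each run, classify the noise, and check maps, time courses and spectra in both states.

Second, because ICA misses global noise, form one matrix X containing its noise time courses, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2. High-pass X and the data Y at 0.01 Hz, and retain Y − XX⁺Y, where X⁺ is the pseudoinverse.

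Third, expose the dependence on X by refitting with physiology alone, white matter and cerebrospinal fluid alone, and ICA alone, always retaining motion.

Fourth, every column costs a degree of freedom, so separate number from content. Randomising Fourier phases preserves a regressor's spectrum while scrambling its timing. Do this to each ICA and physiological column until |r| with the original is below 0.1, then append them to the tissue model. Reproducing the ICA result would suggest nonspecific loss.

Fifth, test atanh(r_drug) − atanh(r_baseline) across people for each pipeline, with false discovery rate correction. Count increases, decreases and overlap, and compare with network dual regression.

Finally, fit the combined model's matrix, then the alternatives. ICA can remove some of s as well as a, so only conclusions that survive refitting are robust.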